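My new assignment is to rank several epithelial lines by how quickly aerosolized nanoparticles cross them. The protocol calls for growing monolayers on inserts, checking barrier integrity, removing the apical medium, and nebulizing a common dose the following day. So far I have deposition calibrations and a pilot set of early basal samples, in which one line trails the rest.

The natural move is to rank by early basal signal. But overnight each line builds its own surface liquid, and a severalfold deeper layer would dilute particles and lengthen their path. I will first pipette unrinsed spares at exposure time, calculate depth (µm) as 10 × volume (µL) / area (cm²), and add the nebulized depth. Layers below about 10 µm need confocal imaging. Afterwards I will sample surface liquid, cells, and basal medium separately, early and late. If a deeper culture retains particles apically and then catches up, that is only suggestive, so I will match depths and retest.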